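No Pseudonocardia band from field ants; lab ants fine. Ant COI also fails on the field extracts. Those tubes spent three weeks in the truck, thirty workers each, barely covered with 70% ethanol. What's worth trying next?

The DNA has probably degraded: thirty ants would dilute that little ethanol, and truck heat would do the rest. With COI failing, these negatives say nothing about Pseudonocardia.

1. Rule out inhibition by running COI on 1:10 and 1:50 dilutions, plus lab ant DNA spiked with field extract. If dilution helps or the spike fails, clean up the extracts and add BSA at 0.4 µg/µl.
2. If the spike amplifies, extract your best specimens alongside a lab ant and try host and Pseudonocardia targets of 100 to 200 bp. Treat negatives cautiously.
3. If short targets fail, recollect into 95 to 100% ethanol, using ten volumes per volume of ants. Replace it after a day and keep tubes cool.

Move the remaining ants into fresh absolute ethanol at −20 °C today.

If well preserved ants from several colonies give COI but no Pseudonocardia, the absence may be real, since some fungus-farming ants can acquire it in captivity.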